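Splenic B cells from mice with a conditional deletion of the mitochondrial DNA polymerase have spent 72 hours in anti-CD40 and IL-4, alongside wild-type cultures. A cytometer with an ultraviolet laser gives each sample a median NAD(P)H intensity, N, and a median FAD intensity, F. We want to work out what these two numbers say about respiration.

Write N = N₀ + G, the resting signal plus the activation gain. The redox ratio becomes F/(N₀ + G + F). Acute inhibition adds NADH, lowering it. Chronic mitochondrial DNA defects can instead leave G near zero with F undiminished, raising it despite weaker respiration.

Baseline alone is therefore ambiguous. Obtain N₀ from resting cells. Because glucose affects N, equilibrate aliquots with and without it for 45–60 minutes. Then add about 10 µM oligomycin, which raises N appreciably in respiring cells. A high ratio with unchanged N suggests impairment. Findings vary between laboratories, so verify against oxygen uptake.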